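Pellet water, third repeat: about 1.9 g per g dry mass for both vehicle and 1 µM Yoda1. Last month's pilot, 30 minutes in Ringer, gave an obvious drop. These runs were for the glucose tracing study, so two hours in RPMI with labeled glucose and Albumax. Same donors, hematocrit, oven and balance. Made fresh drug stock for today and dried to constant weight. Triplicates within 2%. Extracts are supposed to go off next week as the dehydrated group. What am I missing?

Two hours is likely too short. In RPMI with Albumax, 1 µM Yoda1 takes about 6 hours to dehydrate cells detectably, probably because RPMI has only about 0.4 mM calcium, weakening Gardos-driven water loss. Albumax may also bind Yoda1. Your 1.9 g/g is normal hydration, so don't send these as dehydrated.

- Onset may vary, so sample your medium at 2, 6 and 24 hours, with 30 minutes in Ringer as a positive control, each with vehicle. Then pretreat until dehydrated and add label for the last two hours.
- For a shorter run, test omitting Albumax or titrating Yoda1 from 5 to 20 µM, watching for hemolysis.
- If RPMI isn't essential, trace in Ringer with labeled glucose and 2 mM calcium.

Confirm pellet water in parallel tubes at extraction. Include Yoda1 plus 10 µM TRAM-34, since calcium pumping can alter glycolysis without shrinkage.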